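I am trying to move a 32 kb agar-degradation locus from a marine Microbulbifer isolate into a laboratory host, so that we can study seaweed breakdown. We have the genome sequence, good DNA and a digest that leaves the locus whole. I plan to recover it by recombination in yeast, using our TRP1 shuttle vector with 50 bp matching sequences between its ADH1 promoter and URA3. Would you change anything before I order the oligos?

Yes, I would amplify about 1 kb from each boundary, because 50 bp hooks sometimes capture nothing. The promoter–URA3 gap tolerates only about 130 bp, so build in this order: left arm, promoter, unique cut site, URA3, right arm. Keep the arms in genomic orientation, linearize at that site, and select on 5-FOA without tryptophan. Reclosed vector expresses URA3 and kills its host, whereas capture replaces the cassette and permits growth. Support for this layout is limited and comes from Streptomyces, so check your colonies by PCR at both ends and the middle.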